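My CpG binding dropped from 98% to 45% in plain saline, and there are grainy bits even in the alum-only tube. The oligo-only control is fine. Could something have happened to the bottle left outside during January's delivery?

Yes, it most likely froze. Freezing irreversibly clumps aluminum gels and reduces their binding surface, which would explain both the grains and the lost binding. Vortexing or sonication won't reliably restore it, so set that bottle aside.

1. Shake the suspect bottle and one that has never frozen, then stand equal volumes at the same concentration in clear tubes for 15 to 30 minutes. Freeze-damaged gel shows flakes and settles much faster. If you have no good bottle, deliberately freeze and thaw a portion. Suspect gel that settles just as fast is damaged.
2. Repeat the binding assay with suspect and good gel side by side, using the same CpG, fresh saline and equal aluminum. A return to about 98% with only the good gel confirms the bottle is responsible.
3. If both bind well, suspect the old saline or poor resuspension before sampling. If both bind poorly, check the pH, the CpG-to-aluminum ratio and any phosphate carryover, since phosphate competes for binding.

I would request a replacement now, sending the supplier the lot number, delivery date and a photo of the settling test. Ask for freeze-protected shipping and indoor delivery, then store it as labeled, away from the back wall if refrigerated. Remake any formulations prepared from the suspect bottle, and flag their results.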